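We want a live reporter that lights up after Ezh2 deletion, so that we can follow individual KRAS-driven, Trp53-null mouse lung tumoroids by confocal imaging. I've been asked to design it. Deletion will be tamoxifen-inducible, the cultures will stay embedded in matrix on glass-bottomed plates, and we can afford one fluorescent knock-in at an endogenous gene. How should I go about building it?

Everything rests on one gene standing in for the loss of its regulator, and my instinct is to take a famous target. But targets become famous under particular growth conditions. Elsewhere the same loss can wake a different set of genes, probably because repressive chromatin is stripped unevenly and some promoters remain covered.

The famous choice here would be a Hox gene. If I tested the construct on plastic for convenience, it might even work, since these cells do derepress Hox genes as monolayers. In matrix it would stay dark, and we'd blame the tamoxifen after spending our only knock-in.

The culture system decides which genes answer to Ezh2 loss, so the locus has to come from tumoroid evidence. Null tumoroids retain H3K27me3 at Hox and other master-regulator promoters. The responders are lineage genes that shed the mark, which makes Foxp2 my first candidate.

Before cloning, I'll confirm deletion by EZH2 protein and global H3K27me3. I'll then shortlist genes that rise in both null tumoroids and sorted tumor cells, at log fold change above 0.5 and FDR below 0.05, and keep those whose H3K27me3 peaks vanish or fall at least twofold. Absolute counts will help me judge which could be bright enough to image. Finally I'll restore EZH2 in null tumoroids. The wild-type enzyme should turn my candidate down and a catalytically inactive one shouldn't, and only a gene that passes gets the knock-in.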